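A hasty reader would take every bacteriophage recovered from acid-washed mammalian cells for one that had entered them. Yet phage bound to the surface sugar polysialic acid can stay outside through the wash and inflate the count. Excess soluble sugar displaces it, and counts from unbroken cells correct for the remainder.

Embryo atlases invite a similar mistake. When scans of separately stained specimens are fitted to one reference, gene expression in a thin outer layer lands in the tissue beneath, probably through limited resolution and poor landmarks. Sections or double labelling are needed to tell whether two genes really share a tissue.

One error is physical and the other arises in imaging, but both assign something at an object's boundary to the object itself.

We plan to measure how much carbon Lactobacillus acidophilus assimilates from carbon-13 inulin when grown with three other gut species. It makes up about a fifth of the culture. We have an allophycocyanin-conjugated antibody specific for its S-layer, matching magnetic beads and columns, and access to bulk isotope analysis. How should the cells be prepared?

Bulk analysis likewise reports on everything in the tube, whether inside the target or merely against it. Other bacteria can stick to L. acidophilus, as phage sticks to a cell, and column washing leaves them there. If they are more heavily labelled, their feeding will be credited to the target. Unlike the embryo's layers, these neighbours must be physically parted, and unlike the phage, they have no identified receptor to compete for.

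They probably attach through surface proteins, and trypsin can release them. It also leaves fluorescence and magnetic capture intact, a fact that no analogy would predict and that is known for only one strain and antibody. Label the cells, bind the beads, and wash away any serum, which inhibits the enzyme. Incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load, wash three times and elute. Before committing isotope samples, run a split sample with and without digestion, checking recovery by cytometry and purity by plating and sequencing.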